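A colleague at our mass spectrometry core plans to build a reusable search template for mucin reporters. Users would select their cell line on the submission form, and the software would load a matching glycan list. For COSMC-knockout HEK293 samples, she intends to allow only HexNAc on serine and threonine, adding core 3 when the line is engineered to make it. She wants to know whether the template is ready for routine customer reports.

These reports would look free of core 1 regardless, because closed searches cannot identify unlisted glycans. MUC1 from core 3-engineered COSMC-knockout HEK293 cells yields minor glycopeptides assigned as core 1, apparently missed by peanut agglutinin ELISA. Findings vary among laboratories, so check each submission. For customers needing core 1 absent, a C1GALT1 knockout with its product verified by mass spectrometry is workable. Before release, add variable Hex1HexNAc1 (365.1322 Da) beside HexNAc (203.0794 Da) on serine and threonine, and require single-residue localization by electron-transfer fragmentation for every core 1 call.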